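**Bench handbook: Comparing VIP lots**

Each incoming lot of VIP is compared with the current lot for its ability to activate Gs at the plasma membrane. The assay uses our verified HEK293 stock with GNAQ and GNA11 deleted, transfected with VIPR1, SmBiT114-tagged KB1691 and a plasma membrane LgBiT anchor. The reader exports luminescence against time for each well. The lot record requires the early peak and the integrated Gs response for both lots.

KB1691 recruitment includes a Gq/11-dependent signal when the receptor activates that family alongside Gs. VIPR1 does so at the surface of ordinary HEK293 cells, where the inhibitor YM-254890 is needed to isolate Gs. This stock lacks the genes for Gαq and Gα11, so run the standard assay without inhibitor and read the response as Gs.

1. Wash and lift the cells about 24 hours after transfection, then pellet them at 500 × g for 3 minutes. This removes the culture medium.
2. Resuspend in 20 mM HEPES (pH 7.4), 135 mM NaCl, 5 mM KCl, 0.4 mM MgCl₂ and 1.8 mM CaCl₂. Include 5 µM coelenterazine-h, which is the luciferase substrate.
3. Dispense 100 µL per well into a white plate. Use one suspension for both lots so that transfection differences cannot pass for peptide differences.
4. Incubate for 30 minutes at 37°C to let the temperature and signal settle.
5. Read every 30 seconds for 5 minutes to give each well its own baseline.
6. Add the new lot, the current lot or vehicle to replicate wells, and read for 30 minutes. Use matching dilution series from 1 µM downward, because a saturating dose can hide a weak lot.
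7. Divide each reading, L, by its well's mean baseline, L₀, to correct for differences in starting brightness.
8. Calculate ΔLum = mean(L/L₀, VIP) − mean(L/L₀, vehicle) at each time point. This removes drift and the disturbance caused by addition.
9. Inspect the full traces for artifacts, then record the peak and area using identical windows for both lots. The early peak is usable because these cells have no Gq/11 transient to inflate it.
10. Enter the cell stock on the lot record so that later readers know why the signal was assigned to Gs.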